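When does an experiment begin, from the cell's point of view? Bringing a recording pipette against a cultured neuron launches a calcium wave that temporarily makes some neighbours more excitable. Their measured firing thus depends on how recently the pipette arrived. Wherever setting up stimulates cells, its timing becomes an experimental variable.

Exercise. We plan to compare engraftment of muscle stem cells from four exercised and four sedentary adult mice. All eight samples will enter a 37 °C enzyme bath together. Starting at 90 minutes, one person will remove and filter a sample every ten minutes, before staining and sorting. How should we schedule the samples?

Solution. These cells, too, can respond to preparation, and their exposure differs by up to 70 minutes. The bath replaces the pipette, but here it lowers performance, so the group removed last could falsely appear less potent. Alternating groups would only share out the damage. Neurons settle after ten minutes' rest, whereas lost stem cells stay lost.

Digestion itself triggers p38 and JNK, which reduces survival and engraftment. Stagger the harvests in pairs, one mouse from each group, so that every sample gets two 20-minute digestions, with released cells put on ice between them. Inhibit both kinases from harvest through sorting, with 10 µM SB202190 plus 2.5 µM SP600125, reduced to one-tenth for harvest and washes.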